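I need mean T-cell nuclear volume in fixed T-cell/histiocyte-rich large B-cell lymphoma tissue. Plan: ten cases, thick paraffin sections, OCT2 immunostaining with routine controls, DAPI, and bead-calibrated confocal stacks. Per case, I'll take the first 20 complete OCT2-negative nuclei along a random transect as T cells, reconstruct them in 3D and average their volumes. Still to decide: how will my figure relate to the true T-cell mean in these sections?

OCT2 negativity excludes B cells, including the tumour cells, but does not identify T cells. Histiocytes, endothelial cells and stromal cells will also qualify, and my rule takes every complete negative nucleus regardless of appearance. That would matter little if these cells were rare or had nuclei of similar size. Here, histiocytes are a defining and abundant part of the background, and their nuclei are considerably larger than those of small lymphocytes.

As a rough illustration, if a quarter of the sampled nuclei are histiocytic and have twice the T-cell volume, the average comes out 25% too high. The proportion will vary between cases, so I cannot apply a single correction. Requiring complete nuclei favours smaller ones somewhat, but a transect tends to hit larger ones, so I cannot count on sampling to cancel the error. Bead calibration and OCT2 controls do nothing about cell identity, and measuring more nuclei would only make the wrong mean more precise.

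Keeping only small, round nuclei would remove many histiocytes, but it would also discard activated T cells and select on the quantity being measured. I should add CD3, check that it stains through the section depth, and accept only nuclei with their own CD3-positive rim, ideally with CD68 or PU.1 to resolve crowded areas.

As planned, my figure will be a mixed-cell average that overestimates the true T-cell mean, plausibly by tens of percent.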